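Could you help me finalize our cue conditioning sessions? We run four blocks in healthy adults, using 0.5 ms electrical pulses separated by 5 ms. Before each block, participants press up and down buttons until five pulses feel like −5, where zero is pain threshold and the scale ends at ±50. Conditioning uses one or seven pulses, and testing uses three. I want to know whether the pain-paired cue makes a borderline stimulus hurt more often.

Plan for those three pulses to hurt most of the time with either cue. Button-set levels can feel stronger at test, enough to overwhelm both your lower target and your shorter train.

Rehearse complete, unpredictable, computer-run blocks, aiming for half of test ratings above zero across cues. If you overshoot, try −10 or two pulses. These fixes are unvalidated, so rehearse again and verify that seven pulses remain painful.

Keep recalibrating, but expect the bias to persist. Plot ratings beside currents, and if both climb, suspect that participants are overcorrecting.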